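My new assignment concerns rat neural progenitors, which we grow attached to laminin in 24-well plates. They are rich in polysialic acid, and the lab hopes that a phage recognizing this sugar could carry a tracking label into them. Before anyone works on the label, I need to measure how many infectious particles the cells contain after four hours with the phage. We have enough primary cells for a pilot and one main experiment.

These cells are likely to give way long before a capsid does. An acid strip could deform them and still leave phage on the membrane, and even heavy protease treatment is unlikely to inactivate it all. Whatever remains would be scored as uptake. The gentler route is to offer so much dissolved polysialic acid that phage letting go of a cell cannot reattach.

That technique has little backing beyond one phage and one neuroblastoma line, so my pilot goes to validation. I want progenitors exposed at 4 °C to come clean, and fluorescent phage to remain only in vesicles of normal-looking cells. I also need the stock to hold its titer through an hour in lysis buffer.

On the day, I start with two rinses in medium. Next comes the essential part, which is medium with 1 mg/mL colominic acid sodium salt, the soluble sugar, for five minutes at 37 °C under 5% CO₂, done three times with fresh solution. Five PBS rinses carry off the released phage. Microscopy wells then go into 4% paraformaldehyde.

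The remaining wells get a short trypsinization, a four-minute spin in tubes at 400 × g and two further PBS washes. Pellets for lysis go into 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA at pH 8.0. I vortex for ten seconds, wait an hour at room temperature and vortex for ten more. Each assay also needs companion pellets handled alike but never lysed.

After plating both, I take internal plaque-forming units as the lysed count less the unlysed count. Should the background be a sizable part of the total, the result is unreliable and I must strengthen or repeat the displacement. The final number covers only phage that is still infectious, including any that entered during the extra quarter hour of warmth.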